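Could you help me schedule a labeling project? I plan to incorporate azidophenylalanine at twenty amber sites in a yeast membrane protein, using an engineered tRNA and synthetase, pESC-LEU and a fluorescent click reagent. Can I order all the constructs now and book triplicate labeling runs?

Hold the order, because every sample would inherit one unexamined stock. Anything that stock contributes recurs in each replicate and looks like biology. Similarly, kinase substrates from E. coli can carry phosphate before the assay begins, probably from the host.

Here the backbone might depress labeling, making usable sites seem inaccessible. In pESC-LEU, a leucine tRNA gene starts 463 nucleotides upstream of the LEU2 start codon and reportedly greatly impairs incorporation of another unnatural amino acid, Bpa. The mechanism is unresolved, and for yours this is only a suspicion.

Schedule a pilot first. Delete the HpaI–SfoI segment within that gene and sequence the junction. Compare one amber construct on both backbones, with and without azidophenylalanine. Interference should appear as weaker labeling from the stock version. Then order the panel, checking any alternative LEU2 vector for the gene.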